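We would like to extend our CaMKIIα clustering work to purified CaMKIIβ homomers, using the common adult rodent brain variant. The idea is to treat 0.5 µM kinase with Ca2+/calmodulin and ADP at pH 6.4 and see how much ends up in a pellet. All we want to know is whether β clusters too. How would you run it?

Change the spin to 100,000 × g. The 16,000 × g that suits α barely reveals any induced β pelleting, whereas the higher force shows it clearly. Even a strong α control would not protect you from that false negative.

Pre-clear the β stock, induce for 5 min at room temperature, and centrifuge at 100,000 × g for 30 min at 4 °C. Include non-induced EGTA controls in the same run. Immunoblot the pellets and supernatants, expecting a smaller response than α gives, and decide whether β clusters from its increase over those controls.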